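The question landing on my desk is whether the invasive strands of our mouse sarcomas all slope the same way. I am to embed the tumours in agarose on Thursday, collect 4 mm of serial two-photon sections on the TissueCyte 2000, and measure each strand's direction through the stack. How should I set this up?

The usual first move is aligning each plane to its neighbour's tissue, but that confuses real slope with drift. This instrument's agarose-embedded tumour stacks creep sideways by up to a few hundred microns overall, despite neighbours matching within about 20 μm. Every strand would inherit that lean.

On Thursday I'll add fluorescent spherical beads, whose centres should hold still through successive cuts. I'll plot their offsets by depth in both axes, remove shifts common to all sides, and check that unfitted beads stand straight. Any remaining slope goes to an independent method for confirmation.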